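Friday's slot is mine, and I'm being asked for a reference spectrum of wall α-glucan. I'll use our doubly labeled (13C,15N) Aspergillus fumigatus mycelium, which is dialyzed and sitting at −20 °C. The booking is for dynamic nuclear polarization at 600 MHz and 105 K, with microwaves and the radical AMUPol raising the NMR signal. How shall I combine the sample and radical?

I have to grind them together. This fungus, once dialyzed and frozen, gains roughly thirtyfold in signal after grinding in radical solution and gains nothing from plain mixing. Extra mixing time would only use up my slot.

The solution will be fresh 10 mM AMUPol in 60:30:10 d8-glycerol/D2O/H2O by volume. Other proportions might serve too, but these work. On Friday I'll put 50 µL on 5 mg of mycelium, grind thoroughly for 10–15 minutes, and load 3 mg of the damp material into a 3.2 mm sapphire rotor.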